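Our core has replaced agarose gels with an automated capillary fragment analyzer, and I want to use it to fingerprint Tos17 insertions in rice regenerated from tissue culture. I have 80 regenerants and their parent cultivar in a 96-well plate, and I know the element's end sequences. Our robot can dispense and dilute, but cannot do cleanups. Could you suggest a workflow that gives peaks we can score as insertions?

Two PCR plates with a dilution between them should suffice.

In the first, combine 30–40 ng DNA, Taq, 0.2 µM outward element primer and 0.4 µM walking primer. Both carry one 19-base 5' tail, which in the walker precedes ten degenerate positions and a six-base palindrome. Try four walkers separately. Program 20 cycles annealing at 72°C and two at 60°C. Transfer at 1:25 into reactions with 0.4 µM tail primer, run 26 two-step cycles at 72°C, and load the analyzer.

Expect sharp peaks to represent element junctions. A single primer could amplify walker-to-walker fragments too, but these need two inefficient priming events, which probably explains their scarcity. Junctions need just one.

Resist strengthening weak traces by adding 60°C cycles. That count is your main control over background, and five is the ceiling.

This chemistry has support only in maize, so carry element-only and walker-only wells through both plates. Neither should show distinct peaks. If the walker does, drop to one permissive cycle. Clone and sequence representative products before scoring the collection.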